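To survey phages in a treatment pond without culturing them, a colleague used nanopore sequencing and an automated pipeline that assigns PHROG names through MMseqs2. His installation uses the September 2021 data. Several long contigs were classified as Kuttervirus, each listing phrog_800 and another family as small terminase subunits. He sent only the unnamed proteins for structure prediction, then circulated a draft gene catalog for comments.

As drafted, the catalog probably credits these phages with an extra packaging protein and misses a nucleotide metabolism enzyme. Changing the sequencer or search program does not repair a misnamed family, and agreement between contigs merely repeats one database entry.

He should extend the structure search to named proteins, beginning with the duplicated role. For each contig, he should identify the small subunit adjoining the large one, then examine the other candidate's fold, alignment coverage and flanking genes. Kuttervirus phrog_800 resembles deoxynucleoside kinases and lies well away from the terminase pair, ahead of genes such as thymidylate synthase.

Where both kinds of evidence point that way, he should substitute "putative deoxynucleoside kinase", whatever the original score, and keep the former name, release and reasoning in a note. Where they disagree, or a contig ends too soon to show the context, the entry should read "uncertain". He can check that the arrangement recurs in complete relatives and that each retains a small subunit. The replacement is a computational inference, with no substrate demonstrated.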